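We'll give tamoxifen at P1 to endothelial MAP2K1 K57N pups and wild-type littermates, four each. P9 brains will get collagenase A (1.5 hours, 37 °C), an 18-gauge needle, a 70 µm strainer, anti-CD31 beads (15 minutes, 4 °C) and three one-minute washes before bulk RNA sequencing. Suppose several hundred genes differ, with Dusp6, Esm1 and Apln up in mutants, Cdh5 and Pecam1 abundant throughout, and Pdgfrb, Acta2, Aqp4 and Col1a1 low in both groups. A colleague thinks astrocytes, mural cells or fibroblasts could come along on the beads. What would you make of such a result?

What catches my eye is that Pdgfrb, Acta2, Aqp4 and Col1a1 are low in both groups. Pericytes and astrocyte endfeet cling to vessels, so I did wonder whether they would survive collagenase and three short washes. But to produce hundreds of differences, those passengers would need to contribute substantial RNA, probably unequally between genotypes, and their markers would show it. Instead, Cdh5 and Pecam1 are abundant throughout. Besides, Esm1 and Apln are characteristic of sprouting endothelium, and Dusp6 is an ERK feedback target, just what activated MEK1 should induce. So I'll drop the carryover worry. I'd read this as a real endothelial response, with increased ERK signalling and a more angiogenic, tip-like profile.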